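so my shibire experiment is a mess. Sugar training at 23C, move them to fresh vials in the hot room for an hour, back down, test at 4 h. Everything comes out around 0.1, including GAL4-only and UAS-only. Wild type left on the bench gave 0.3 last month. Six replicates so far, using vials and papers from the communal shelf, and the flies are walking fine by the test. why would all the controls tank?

My best bet is that the hour in the hot room is drying them out. Starved flies lose water quickly in warm, dry vials, and thirst can suppress sugar memory expression while leaving walking normal. Since both parental controls fail, look at the shared handling. These runs can't tell you anything about your neurons yet.

Next I'd suspect the communal supplies. If those vials contain food, or the holding papers carry sugar, the flies get a meal and lose the hunger they need at test. Even a few minutes on sucrose paper in a housing vial after training can weaken the memory, because meeting the reward there without an odour devalues it. Weak or mislabelled training papers could also mean they never learned. Make your own 1% agar vials and your own papers, dried from saturated sucrose for the reward and plain water for everything else. Third is the heat itself, particularly if the room runs above about 33°C. Put a probe inside a vial and aim for 31 to 32°C. Finally, last month's wild type doesn't establish that the assay works today, or in these backgrounds.

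Pause the big experiment and train wild type with fresh papers. Test some immediately, then split the rest four ways for the 4 h test: bench or hot room, each in communal vials or your own agar vials. Transfer all groups equally, and include a parental control on the bench in agar. About four reciprocal replicates should show you where to look.

If only the heated communal group fails, it's probably drying, and agar is your fix. If both communal groups fail, blame the supplies. If both heated groups fail, try 30 to 31°C for 30 to 40 minutes, checking that this still blocks with a known effective driver. Poor immediate memory means checking starvation and odours, while a failure confined to the parental line calls for adjusting its starvation or outcrossing. If everything works, the old training papers were the likely culprit.

Restart once heated controls are back near 0.25 to 0.3, and run every genotype at a constant 23°C alongside, so you can separate the block from any remaining heat cost.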